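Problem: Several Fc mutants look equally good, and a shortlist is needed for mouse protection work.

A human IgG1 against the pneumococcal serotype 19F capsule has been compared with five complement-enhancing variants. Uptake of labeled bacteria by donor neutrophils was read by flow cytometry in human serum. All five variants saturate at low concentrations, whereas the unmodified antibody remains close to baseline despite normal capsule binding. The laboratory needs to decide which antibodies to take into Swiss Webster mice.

Likely cause of the large gap: The result may depend on the complement source. An unmodified IgG1 that does little in human serum can drive uptake in mouse serum and protect animals. Shortlisting on human serum alone risks overrating the variants and discarding a working antibody.

Remedy:

1. Add 2.5% Swiss Webster serum to the selection assay itself. This amount generally works with human neutrophils. Use more only when a positive control is barely above background.
2. Run 2.5% IgG/IgM-depleted pooled human serum in parallel.
3. Verify equal binding, and titrate all six antibodies in twofold steps from about 8 µg/mL.
4. Prepare controls separately for each serum: no antibody, irrelevant IgG1, and every candidate in serum held at 56°C for 30 minutes. Uptake that survives heating should not be credited to complement.
5. Incubate antibody, serum and fluorescent bacteria, preferably the challenge strain, at 37°C for 20 minutes. Add neutrophils at one per ten bacteria, shake for 30 minutes, and fix. Use confocal microscopy to establish that the bacteria are inside the cells.
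6. Within each serum, calculate advantage = unmodified concentration ÷ variant concentration at the same mean fluorescence. State a lower bound when the unmodified antibody never reaches that level. Retain raw values, because scaling to the unmodified antibody erases its improvement between sera.
7. Shortlist from the mouse curves, preferring antibodies active in both sera. Judge clinical promise from the human curves, and retest finalists in 5% normal human serum.

Verification: Treat mice with the unmodified antibody at the variant's dose and roughly threefold higher, and never regard it as an inactive control. Score bacteremia and survival for each sex, as lung counts at 24 hours may not distinguish treatments.

Limits: Expect a narrower lead for the variants, with no reason to anticipate a reversal. Experience covers only one antibody family, and these curves do not establish a protective dose. Human serum remains appropriate when only human activity matters.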